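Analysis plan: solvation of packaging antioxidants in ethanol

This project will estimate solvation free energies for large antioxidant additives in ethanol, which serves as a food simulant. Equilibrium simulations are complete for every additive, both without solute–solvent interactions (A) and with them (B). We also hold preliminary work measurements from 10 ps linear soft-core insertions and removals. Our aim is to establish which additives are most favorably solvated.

Linear insertion can leave solvent inside a growing additive until late in the switch, when expelling it dissipates considerable work. We will therefore combine the soft-core potentials through enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

The end-state means μ and standard deviations σ of ΔU = U_B − U_A will define a traveling offset, E = (1−λ)μ_A + λμ_B, and a negative s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), with α initially −10. Together, these make configurations that fall behind feel stronger coupling, so that solvent leaves earlier.

Switches will run both ways at constant speed in λ, with the offset's contribution included in the work. We will report the A-to-B Bennett acceptance ratio estimate plus μ_B.

Molecular support for this approach is limited to water and one force field, so its value in ethanol needs checking. Before production, we will tune α and adopt the new path only if (⟨W_forward⟩ + ⟨W_backward⟩)/2 is lower than in the preliminary runs. Poor overlap between forward and negated backward work will prompt longer switches.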